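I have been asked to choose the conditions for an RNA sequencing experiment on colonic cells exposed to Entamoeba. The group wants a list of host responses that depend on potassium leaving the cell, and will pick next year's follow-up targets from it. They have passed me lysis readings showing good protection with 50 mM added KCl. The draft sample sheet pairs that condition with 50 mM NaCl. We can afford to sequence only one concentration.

Ordinarily I would keep the dose that worked and treat equimolar sodium as background, but that much NaCl may stop most of the killing too. I would then be contrasting two rescued cultures, and the responses we want could cancel out.

I need cheap lysis curves before any libraries. I'll dilute KCl, NaCl and choline chloride by halves from 50 to about 1.5 mM, alongside potassium sulfate at half those molarities. After an hour with amoebae, I'll subtract each condition's parasite-free release, scale to killing without extra salt, and fit the half-inhibitory concentrations. I want both control IC50s convincingly above that of KCl, with sulfate close to KCl per potassium ion. Otherwise I have no grounds to call the contrast potassium selective.

If that holds and the curves have similar shapes, I'll sequence near √(IC50 of KCl × IC50 of the most potent control), where the gap is widest. That could be far below 50 mM, although I can't borrow a value from another cell line. Calling any hit efflux dependent will still take host channel knockdown, since the amoebae share the medium.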